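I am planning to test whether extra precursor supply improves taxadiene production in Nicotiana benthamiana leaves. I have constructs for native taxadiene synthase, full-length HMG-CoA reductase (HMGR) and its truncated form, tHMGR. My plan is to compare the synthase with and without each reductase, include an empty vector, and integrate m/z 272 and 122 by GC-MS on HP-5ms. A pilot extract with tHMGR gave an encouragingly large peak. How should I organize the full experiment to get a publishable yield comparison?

The ions at m/z 272 and 122 are not unique to taxadiene in these leaves. HMGR raises a native compound that shares both, along with 257 and 107, and elutes only about 0.1 minute earlier on HP-5ms. Expect considerably more of it with tHMGR. The two compounds can look like one peak, giving an apparent severalfold gain with no extra taxadiene. Replicates, internal standards and empty vectors cannot reveal this, because the treatment itself creates the signal.

Your most important addition is each reductase expressed without the synthase.

1. Infiltrate groups with empty vector, synthase alone, each reductase alone, and synthase plus each reductase. Balance the total bacterial density with empty vector.
2. Acquire full scans over m/z 30–300 for every group and a taxadiene reference.
3. Overlay 272 and 122 with 218, 203, 175 and 147, which distinguish the native compound. Compare spectra across the peak, especially its leading edge, with the reference and the reductase-only extracts.
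4. If both compounds are present, mix synthase-only and tHMGR-only extracts. Adjust the oven program, or change columns, until this mixture gives two resolved peaks.
5. Rerun the samples and integrate only taxadiene, normalizing to internal standard and leaf mass. Accept a gain only if that peak grows, matches the full reference spectrum and is absent without the synthase.
6. If the peaks remain merged, report the effect as undetermined. Subtracting the reductase-only area would assume that the synthase leaves the native compound unchanged.

Be prepared to find no gain. Native taxadiene synthase works in plastids and draws mainly on the methylerythritol phosphate pathway, whereas HMGR feeds the cytosolic mevalonate pathway. DXS and geranylgeranyl diphosphate synthase are better candidates for raising yield. The native compound's structure is unknown, and its abundance and separation may vary, so let your own control extracts guide the chromatography.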